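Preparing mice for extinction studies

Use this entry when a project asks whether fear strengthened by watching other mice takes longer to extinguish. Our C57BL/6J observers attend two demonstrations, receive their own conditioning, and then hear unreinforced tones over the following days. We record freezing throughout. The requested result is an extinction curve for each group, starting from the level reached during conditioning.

1. Keep observers with familiar cagemates before and between sessions. Establish compatible same-sex groups of about four, apart from demonstrators, two to four weeks ahead. Single housing is tempting because it raises social interest, but starting it even 24 hours before observation weakens acquisition. Poorly acquired fear could then pass for rapid extinction.

2. Transfer each group together to a clean cage 24 hours before starting, so that companions stay the same.

3. Give each observer five minutes in the chamber and one unsignaled 0.5 mA, two-second shock, because the boost is established for primed mice.

4. Show it two demonstrators receiving ten pairings, one every 120 seconds, with the shock ending a 30-second tone. Leave waiting mice outside the room, since distress calls can teach fear.

5. Reunite the group overnight and repeat the demonstration the next day. Isolation between sessions cannot be assumed harmless.

6. After the last demonstration, hold the observer alone in a clean cage for only about 15 minutes. Give five tones, then five pairings, and return it to its group once all are tested. Pilot the shock level, because a ceiling hides differences.

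7. Compute freezing as 100 × seconds immobile ÷ seconds scored, using 30 seconds for tones and 28 for pairings. Treat trials 1–6 as socially acquired fear, since their scoring precedes any paired shock, and trials 7–10 as direct acquisition.

8. Include equally housed and primed controls whose demonstrators receive tones alone or unpaired stimuli, to separate learning from general distress. Confirm the boost before interpreting extinction.

9. Check the housing effect locally by crossing housing with observation and testing the interaction. Support is limited to young mice from mixed cages, and it may not extend to same-sex adults or other strains, particularly BALB/cJ.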